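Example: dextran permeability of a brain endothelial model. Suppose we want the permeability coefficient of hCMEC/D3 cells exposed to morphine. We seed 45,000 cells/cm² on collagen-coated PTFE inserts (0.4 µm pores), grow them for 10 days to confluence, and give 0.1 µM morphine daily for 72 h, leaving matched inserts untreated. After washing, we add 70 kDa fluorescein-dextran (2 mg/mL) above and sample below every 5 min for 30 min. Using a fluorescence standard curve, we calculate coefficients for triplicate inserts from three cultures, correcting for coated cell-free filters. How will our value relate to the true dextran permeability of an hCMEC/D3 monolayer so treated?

Let's first see whether anything runs out. We'll take a 1 cm² insert with 0.5 mL above and 1.5 mL below, and a rough permeability of 10⁻⁶ cm/s. Over 30 minutes, about 4 µg of our 1,000 µg crosses, giving 2 to 3 µg/mL below. That is easily measured, and the gradient barely changes.

Next, could the filter and unstirred liquid control the rate? With a diffusion coefficient of roughly 4 × 10⁻⁷ cm²/s, dextran crosses a filter a few tens of micrometres thick in about a minute, so we should get a usable linear slope. Filter and adjacent liquid together might pass around 10⁻⁵ cm/s, offering a tenth of the cells' resistance. Our blank corrects for this, and even a 30% error in it would shift the result by only about 3%.

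We might also worry that ten days lets cells pile up and plug the pores, hiding leaky junctions. However, hCMEC/D3 cells are largely contact-inhibited, and this is an ordinary culture period for them. Their bodies cannot enter 0.4 µm pores, and PTFE is an interconnected mesh, so dextran can move around local obstructions. To halve the flux, we would need an extra layer over much of the insert, which occasional overlapping cells won't supply.

So our value should approximate the true permeability of the morphine-treated monolayer, with no substantial systematic bias. We take the linear slope, allow for the volumes sampled, divide by area and donor concentration, and apply 1/P(cells) = 1/P(total) − 1/P(blank).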